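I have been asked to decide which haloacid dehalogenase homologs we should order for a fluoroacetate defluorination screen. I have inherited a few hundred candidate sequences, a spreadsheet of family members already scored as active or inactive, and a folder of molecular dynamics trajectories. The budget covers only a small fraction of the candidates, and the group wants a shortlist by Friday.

My first impulse is to sort by halide-pocket width, since fluoride is small. But simulated widths overlap between defluorinators and nondefluorinators, so a cutoff fitted to a few controls could discard good enzymes. The tree won't rescue me, because the groups don't form separate clades. Specificity depends partly on residues outside the active site, notably the C-terminus, so I need something that reads the entire protein.

That makes the spreadsheet my main asset. I'll build a structure-aware alignment of assayed enzymes and candidates, keep the termini, drop invariant columns, and one-hot encode the rest. Then I'll train a 1,000-tree random forest, tuned by cross-validation.

Near-duplicates would flatter it, so I'll hold out whole sequence clusters and compare it with copying the nearest homolog's label. If neither works, I'll choose for diversity. Otherwise, most orders go to varied candidates scoring above about 0.8, with a few lower scorers as checks.

This approach is only lightly validated. I'll believe each pick once purified protein releases fluoride that I can measure by ion chromatography.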